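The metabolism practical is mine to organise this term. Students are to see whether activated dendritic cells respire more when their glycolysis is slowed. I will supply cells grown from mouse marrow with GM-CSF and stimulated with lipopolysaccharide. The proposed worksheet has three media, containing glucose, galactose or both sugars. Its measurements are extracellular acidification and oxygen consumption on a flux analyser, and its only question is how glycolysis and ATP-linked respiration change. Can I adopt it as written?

I will replace glucose with 10 mM galactose, just as the worksheet proposes. In these activated mouse dendritic cells, that switch slows glycolysis and raises ATP-linked respiration, which is exactly what the class is meant to observe.

Galactose causes trouble when someone uses it to learn how the energy sensor AMPK or the growth regulator mTORC1 reacts to glucose shortage. These cells activate AMPK and shut off mTORC1 when glucose is lowered, yet do neither in galactose. Such a question requires decreasing amounts of glucose with no substitute. My worksheet asks only about glycolysis and respiration, and makes no claim about starvation signalling, so the usual medium serves it well.

That leaves the preparation.

1. I will supplement glucose-free RPMI with 10% dialysed serum, 1× MEM vitamins and 1× selenium/insulin/transferrin.
2. I will split it three ways, adding 10 mM glucose, 10 mM galactose or 10 mM of each. The worksheet's mixed medium covers direct effects of galactose and should behave like glucose alone.
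3. On the day before class, I will give the cells 100 ng/ml lipopolysaccharide for 8 hours, wash them, and leave equal numbers in the three media for 20 hours.
4. Students will change the wells into the analyser's assay medium, keeping each group's sugars the same, and record baseline acidification and oxygen consumption. Acidification will serve as their approximate measure of glycolysis.
5. They will inject oligomycin, which blocks mitochondrial ATP synthase. Baseline oxygen consumption minus the rate after oligomycin gives ATP-linked respiration.
6. They will normalise to cell number and compare the three groups, labelling each by the sugar it received.

The design fits the question and needs nothing added. I will send the worksheet for printing and book the analyser.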